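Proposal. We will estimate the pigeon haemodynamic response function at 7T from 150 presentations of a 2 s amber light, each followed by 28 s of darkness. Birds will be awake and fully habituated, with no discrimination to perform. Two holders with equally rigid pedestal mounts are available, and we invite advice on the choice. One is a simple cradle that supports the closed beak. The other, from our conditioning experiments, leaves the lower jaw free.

Review. The choice matters because the subjects must stay attentive through a session in which nothing concerns them. Removing all activity looks like good control, but it leaves internal state uncontrolled, and unoccupied animals tend to sleep. In the simple cradle you could do little about that. Many lights would fall on closed lids, probably flattening the curve that you mean to offer as a standard, although the extent is unknown.

Choose the second holder, because a bird can drink in it. Practical observation suggests that this keeps pigeons engaged even without a task. Seek approval for overnight water deprivation, with free access after the scan. Confirm that each bird will drink from a cup at its beak tip, then pump in about 0.2 ml during every light and pump it out 1 s later.

Immobilising the beak would buy little, as the pedestal keeps head motion negligible during drinking. Nor would I forgo water to avoid activating jaw-related and limbic areas. Log jaw movements, fit the function to the primary visual signal from the entopallium, and state that it describes light and water together.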